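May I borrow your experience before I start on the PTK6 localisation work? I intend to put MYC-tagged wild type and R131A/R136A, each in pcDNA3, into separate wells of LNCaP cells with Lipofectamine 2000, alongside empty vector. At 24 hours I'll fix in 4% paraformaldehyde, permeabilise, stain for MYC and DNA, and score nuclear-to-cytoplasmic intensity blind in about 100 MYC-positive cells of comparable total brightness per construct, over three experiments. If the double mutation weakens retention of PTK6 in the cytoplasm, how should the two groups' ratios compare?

Let's start with what we are measuring: antibody bound to the MYC epitope, in the nucleus and outside it. The tag comes from human c-MYC, which LNCaP cells express in their nuclei, so some nuclear signal could appear with no tagged PTK6 at all. To mislead us, it would have to be a substantial fraction of the transfected signal. Common tag antibodies usually stain endogenous c-MYC weakly beside a CMV-driven protein, and our empty-vector wells show that floor directly. Because we match total brightness, it should also contribute similarly to both groups, slightly compressing a difference without creating one.

Next we can ask whether overexpression might swamp whatever holds PTK6 in the cytoplasm. If most wild-type protein were already untethered, weakening the tether would do little. That is plausible in the very brightest cells, but less so across moderate expressers at 24 hours. We can see whether it matters by plotting ratio against brightness in the images we already have.

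Finally, would released protein reach the nucleus? Tagged PTK6 is a little over 50 kDa, so passive entry may be slow, but it has hours to redistribute, and PTK6 is known to occur in prostate epithelial nuclei. Exclusion by size is therefore unlikely to hide the effect. If the mutation did nothing to localisation, we would see overlapping ratios at matched brightness.

So if R131A/R136A weakens cytoplasmic retention, we expect its nuclear-to-cytoplasmic ratio to be higher than wild type's, consistently across the three experiments. It need not exceed one, since losing a tether can simply make the distribution more even. The design can show that shift as it stands, with the MYC-positive threshold set clearly above empty-vector staining.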